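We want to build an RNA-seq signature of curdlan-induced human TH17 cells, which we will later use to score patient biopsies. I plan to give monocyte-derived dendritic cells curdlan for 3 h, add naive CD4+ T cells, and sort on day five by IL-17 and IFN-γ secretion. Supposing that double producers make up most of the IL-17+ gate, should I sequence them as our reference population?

Settle the priming time first, or your signature may describe your schedule. After 3 h, these dendritic cells supply too little active TGF-β, and most IL-17+ cells make IFN-γ. After 48 h, only around a fifth do.

Prime for 48 h, alongside donor-matched 3 h cultures with and without 20 ng/ml active TGF-β1. Before sequencing, confirm that the addition cuts double producers to roughly a fifth, showing that curdlan alone doesn't explain their dominance. Then build the reference from IL-17+ cells in the 48 h arm, and put that priming time in its name.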